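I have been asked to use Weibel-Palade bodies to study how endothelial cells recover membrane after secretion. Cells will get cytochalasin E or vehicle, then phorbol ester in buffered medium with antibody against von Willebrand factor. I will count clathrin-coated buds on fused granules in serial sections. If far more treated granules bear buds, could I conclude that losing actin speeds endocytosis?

My marker would be attached to the system throughout the recovery I want to measure. Anything added to follow a living process can also burden it. I remember this from bacterial metal export, where too much unlabelled metal, added to chase out a tracer, can slow the tracer's exit, possibly by inhibiting the cells.

My burden would be cargo held in place by antibody, in granules already emptying slowly because of the drug. Buds could accumulate because they fail to pinch off, so I might report faster retrieval when it is actually slower.

This combination has a known consequence. Actin disruption alone keeps granules open for minutes but doesn't make others fuse with them more often. With antibody, that cumulative fusion rises steeply, probably because trapped cargo stalls clathrin-mediated retrieval. Buds are common on such granules.

So I couldn't draw that conclusion. I'll add drug and vehicle dishes stimulated without antibody, label after fixation without permeabilising, and score both buds and granule contacts. For a stalled-retrieval reference, I'll give 25 µM Dynasore 15 minutes beforehand and confirm that transferrin uptake is blocked. Any claim about actin will rest on the antibody-free dishes.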